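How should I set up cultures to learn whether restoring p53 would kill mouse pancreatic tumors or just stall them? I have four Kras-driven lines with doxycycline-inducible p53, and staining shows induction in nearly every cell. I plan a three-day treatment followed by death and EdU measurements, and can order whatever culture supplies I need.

Best answer. Patchy induction would be most people's concern, but your staining covers that. The harder issue is that a simplified system must represent a living one, and effects that need the missing conditions get underestimated. A DNA repair mutant that fails in cells can pass a test-tube assay until the salt is raised slightly. Your growth format could similarly flatter the cells and yield a false "stalls only".

Kras-driven lung tumor lines can arrest without dying on plastic, yet do both in Matrigel, as in mice. That is unexplained and reports from other labs conflict, so for pancreas it is only a suspicion to test. Make colonies in 3:2 Matrigel and medium your main experiment, with matching monolayers. Induce after 48 hours and compare with uninduced wells within each format. Call it apoptosis if dead fraction and cleaved caspase-3 both rise, and check against TUNEL-stained tumors if possible.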